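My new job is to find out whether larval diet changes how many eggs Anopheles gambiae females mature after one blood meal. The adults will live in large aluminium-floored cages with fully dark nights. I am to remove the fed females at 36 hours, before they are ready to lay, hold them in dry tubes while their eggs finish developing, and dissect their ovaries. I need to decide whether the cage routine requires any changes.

Those floors make me pause. When this species is given an unlit dish overnight in a large cage with reflective aluminium underfoot, eggs often turn up on the floor, and the dish count falls short of what was laid. If I were collecting eggs in these cages, I would search the floor and, if needed, test a dim lamp on the dish.

But my females leave the cage before laying starts. The eggs I count will come from their ovaries, so the place where they would have laid has no bearing on the number. A night lamp would recover nothing for me.

My effort belongs in consistent timing and scoring. I'll feed the groups at the same age, remove them on schedule, and dissect at the same interval after the meal. I'll code the tubes so that I can't tell the diet, and count mature eggs in both ovaries of each female.

The cages will keep their normal dark nights.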